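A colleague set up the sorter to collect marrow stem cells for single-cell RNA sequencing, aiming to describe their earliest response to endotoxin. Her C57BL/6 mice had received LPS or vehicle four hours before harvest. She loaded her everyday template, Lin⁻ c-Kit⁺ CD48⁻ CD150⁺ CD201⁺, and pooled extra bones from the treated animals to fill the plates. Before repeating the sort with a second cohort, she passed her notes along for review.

The template needs changing before the next sort. CD201 drops sharply on stem cells within four hours of LPS, so this gate discards the responding cells she wants to sequence, and the poor yield mimics depletion. She should collect live, single Lin⁻ c-Kit⁺ Sca-1⁺ CD48⁻ CD150⁺ cells from both groups and record each cell's CD201 by index sorting. That population is expected to keep its size this early. Since the supporting evidence is sparse, she should confirm that totals per bone and Sca-1 profiles are similar between groups.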